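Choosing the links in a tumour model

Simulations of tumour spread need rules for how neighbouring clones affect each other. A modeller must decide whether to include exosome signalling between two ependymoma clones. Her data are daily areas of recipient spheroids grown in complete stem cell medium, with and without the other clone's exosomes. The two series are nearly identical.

Setting the link to zero could erase a real interaction, since the recipients' own exosomes and abundant growth factors may conceal it. First obtain rescue data. Lower secretion with GW4869, confirming preserved viability and fewer vesicles per cell. With DMSO matched, give inhibited and uninhibited spheroids either donor exosomes or plain liposomes, and normalise areas to time zero. If exosomes reproducibly improve migration only under inhibition, model them as supporting movement when the recipient's supply is low. Saturation itself remains unproven, so probe it with reduced growth factors before encoding it.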